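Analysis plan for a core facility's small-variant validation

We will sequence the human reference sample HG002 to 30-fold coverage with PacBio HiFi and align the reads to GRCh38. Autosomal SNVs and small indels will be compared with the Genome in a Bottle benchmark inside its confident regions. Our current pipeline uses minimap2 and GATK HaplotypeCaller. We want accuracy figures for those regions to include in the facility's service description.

Rationale. Standard mapping and masking can give poor precision when a sample has extensive sequence with no one-to-one counterpart in its reference, as happens between maize lines. Reads from that sequence enter the trusted regions and cause false calls. In such material, one simulates reads from the sample assembly, filters them by origin and looks for a recovery in precision. Our sample is a diploid human scored in established confident regions, where ordinary minimap2 mapping and masking serve well for SNVs. We will therefore run the standard benchmark without that simulation.

1. We will obtain the HG002 benchmark variants and their matching confident-region file for GRCh38, and restrict both to the autosomes. These provide the truth, so no assembly is required.
2. We will map all reads to the whole reference with minimap2 using pbmm2 parameters. Winnowmap2 performs comparably in diploid humans, and its lower F1 against minimap2-built truth concerns plants. Either would serve here, so we will retain the aligner already in use.
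3. We will call variants with GATK HaplotypeCaller at ploidy 2, the true ploidy of the chromosomes being assessed.
4. We will remove calls with quality by depth below 2. For single-base indels, the threshold will be 5.
5. We will compare the remaining calls with the truth using RTG vcfeval within the confident regions. SNVs and indels will be scored separately, so that the more numerous SNVs do not conceal indel errors.
6. For each class, we will calculate precision P as the fraction of calls that match the truth, and recall R as the fraction of true variants recovered. We will then calculate F1 = 2PR/(P+R).

The service description will list all three measures for each variant class, together with the coverage, software versions and benchmark release. We will present them as the pipeline's accuracy on HG002 in the autosomal confident regions.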